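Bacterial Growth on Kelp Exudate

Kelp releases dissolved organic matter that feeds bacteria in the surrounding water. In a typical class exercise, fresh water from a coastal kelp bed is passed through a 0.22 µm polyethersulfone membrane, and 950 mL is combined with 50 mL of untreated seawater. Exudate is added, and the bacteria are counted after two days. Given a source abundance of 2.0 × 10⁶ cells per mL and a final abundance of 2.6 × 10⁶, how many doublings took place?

The inoculum alone suggests a start of 1.0 × 10⁵ cells per mL, and hence 4.7 doublings. However, fresh coastal filtrate commonly retains about a tenth of the original prokaryotes, because small or slender cells pass the membrane. The starting abundance is therefore

N₀ = N × [D + (1 − D) × f],

where N is source abundance, D is the untreated fraction and f is the fraction passing. For polyethersulfone, assume f = 0.12, with a range of 0.09-0.15. Other materials differ.

Here N₀ = 2.0 × 10⁶ × (0.05 + 0.95 × 0.12), or about 3.3 × 10⁵ cells per mL. The number of doublings, log₂(Nₜ/N₀), is about three.

Most of the starting cells thus came from the filtrate. They are smaller than average and enriched in groups such as Pelagibacterales, so the culture also begins with an altered community.

The default rests on limited coastal evidence. Check it by dividing a filtrate count by a source count, use measured time-zero counts whenever possible, and incubate filtrate alone to see whether its cells grow.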